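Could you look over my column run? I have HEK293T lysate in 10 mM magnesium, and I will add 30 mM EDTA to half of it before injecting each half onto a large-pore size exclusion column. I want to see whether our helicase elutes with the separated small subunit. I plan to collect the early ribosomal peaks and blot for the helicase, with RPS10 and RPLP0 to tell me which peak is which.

Keep collecting through the late fractions, and identify the peaks by extracting 18S and 28S rRNA from each run. At 30 mM, EDTA appears to strip essentially all RPS10 from human small subunits, so expect it to elute late, far from 18S. Some RPLP0 leaves the large subunit too. The subunits themselves loosen and elute slightly earlier than native ones.

Blot every fraction and compare your helicase with 18S. The evidence for RPS10 loss is qualitative and from one cell line, so check it, and any replacement marker, against your own rRNA profile.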